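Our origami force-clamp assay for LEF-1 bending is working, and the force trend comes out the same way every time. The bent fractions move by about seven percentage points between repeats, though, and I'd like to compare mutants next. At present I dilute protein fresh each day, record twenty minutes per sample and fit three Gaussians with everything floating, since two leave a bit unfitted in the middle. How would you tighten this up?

I'd fix the fitting first. Three floating Gaussians can trade area with one another, which could easily account for seven points.

1. Check the middle population. It may be background that appears only when protein and origami are both present. Its cause is unknown, so measure the same labelled sequence as a free duplex and on zero-force origami, each with and without LEF-1. If it's absent from the duplex but similar at every force, including zero, fix its fractional area from well-separated histograms. Calculate bent/(bent + unbent) without it, and check that your conclusions survive varying that area. Otherwise, leave its area free, filter out bleaching with ALEX if you have it, then use burst variance analysis to look for dynamics.

2. Refit your existing repeats globally, sharing centres and widths at each force. Anchor the unbent peak with protein-free data and the bent peak with saturating protein on the duplex. Cross-check by counting bursts above a fixed threshold: if that fraction is steady, the fit was responsible.

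3. If the threshold counts also vary, suspect protein delivery. Use single-use aliquots, low-binding tubes, passivated chambers and about 0.1 mg/mL BSA, with consistent incubation time and temperature.

4. Split each recording in half. A consistent drift suggests adsorption or evaporation. Longer recordings only help if bursts are scarce, since 2,500 gives about one point of counting error.

For the mutants, run wild type alongside each day and compare the paired differences over at least three days. Titrate each mutant briefly too, so that weaker binding isn't mistaken for weaker bending.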